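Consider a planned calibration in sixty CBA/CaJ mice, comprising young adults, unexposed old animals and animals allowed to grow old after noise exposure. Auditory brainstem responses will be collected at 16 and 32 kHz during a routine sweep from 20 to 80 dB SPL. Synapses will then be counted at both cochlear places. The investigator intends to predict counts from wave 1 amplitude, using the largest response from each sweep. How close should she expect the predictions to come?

Wave 1 sums the synchronized firing of auditory nerve fibers, each driven by a synapse. At a given level, approximate its amplitude as

A = a + bS + e,

where S is synapses per inner hair cell, b is amplitude gained per synapse, and e is unrelated variation with variance σ². If S has variance V, the best linear prediction has a root mean square error of

√[V / (1 + Vb²/σ²)].

Accuracy thus depends on b/σ. A louder pip enlarges the wave, but improves prediction only if it raises that ratio.

The algebra alone cannot select the level. In this mouse population, 60 dB SPL turns out to predict better than 80, possibly because fiber loss degrades responses to weak sounds more. Her largest response, normally at 80 dB, should give an error of about two and a half synapses per inner hair cell. At 60 dB, she can expect about two.

She should average 512 artifact-free responses to 5 ms pips, regress counts on amplitude with cross-validation, and build her calibration on 60 dB SPL.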